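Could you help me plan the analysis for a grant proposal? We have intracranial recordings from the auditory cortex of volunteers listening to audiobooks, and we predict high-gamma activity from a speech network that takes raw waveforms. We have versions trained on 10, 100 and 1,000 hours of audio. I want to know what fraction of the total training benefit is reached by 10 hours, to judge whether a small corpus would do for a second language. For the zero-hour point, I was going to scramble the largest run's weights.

Your fraction depends heavily on the zero-hour point, so begin there. Scrambled trained weights can lose speech information that a network at the start of training still carries. That would add the same false gain to your numerator and denominator, pushing the fraction toward one and making a small corpus look more adequate than it is.

1. Make the zero-hour models by creating the same architecture with its default initialization under several seeds. Carry over fixed preprocessing, such as resampling, but none of the trained weights or normalization statistics.

2. Evaluate all versions with the same electrodes, regression, lags and held-out passages, and use one rule for choosing layers on validation data.

3. Apply that regression directly to the waveform input. Early zero-hour layers should do about as well or better. If they do much worse, suspect the control and inspect it for saturated or inactive units.

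4. Select a separate spectrogram baseline on validation passages, including cochleagram and log-mel features so that amplitude compression is represented. Your zero-hour models may fall below this without being faulty, because they receive only waveforms.

5. With S0 as the mean zero-hour score, calculate the fraction as (S10 − S0) / (S1000 − S0). Give its uncertainty and both raw differences, since a small denominator makes the ratio unstable.

6. Draw the spectrogram baseline across the learning curve. Part of a waveform network's gain probably comes from learning something like a spectrogram. If 10 hours only brings it up to that line, you could get the same accuracy without collecting a corpus.

7. If you also score the scrambled model, report S0 minus its score separately, as the effect of the control. Direct evidence for this penalty is narrow and may not carry over to your network or to human recordings, so that subtraction is how you find out.

Base the corpus budget on the fraction in step 5 together with the comparison in step 6.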